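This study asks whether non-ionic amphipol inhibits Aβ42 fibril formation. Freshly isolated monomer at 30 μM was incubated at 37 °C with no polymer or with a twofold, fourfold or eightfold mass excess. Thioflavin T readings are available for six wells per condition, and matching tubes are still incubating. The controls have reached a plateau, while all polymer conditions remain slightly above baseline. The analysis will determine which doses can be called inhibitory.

No dose will be classified from fluorescence alone. Monomer incubated with this polymer can produce plentiful fibrils with little signal, perhaps because attached polymer excludes the dye. A similarly low trace occurs when the polymer traps oligomers preformed in detergent and fibrils really are absent. Agreement among wells cannot separate these states.

The primary outcome will be fibril abundance by negative-stain electron microscopy. All conditions will be sampled together, diluted to about 15 μM, adsorbed to glow-discharged carbon grids for one minute, and stained with 0.75% uranyl formate. Several fields per grid will be examined, with peptide-free polymer as a reference.

Doses showing abundant fibrils will be recorded as cases of dye under-reporting. Doses showing none will be considered suppressive, and their soluble species will be characterized by size exclusion chromatography and limited proteolysis.

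Because the evidence for masking is qualitative and coating is unproven, similar images will not be taken to mean equal mass or kinetics. Any numerical comparison will use pelleting, with sedimented fraction = 1 − (supernatant concentration / total concentration).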